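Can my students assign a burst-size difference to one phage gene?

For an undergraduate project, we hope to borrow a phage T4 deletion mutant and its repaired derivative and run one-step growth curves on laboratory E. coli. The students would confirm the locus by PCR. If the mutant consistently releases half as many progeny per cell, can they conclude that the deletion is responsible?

Have both working lysates sequenced in full before they conclude that. PCR misses changes elsewhere, and repeated curves repeat whatever those changes do. Certain supplied herpes simplex virus 1 mutants differ from their repaired partners by roughly a dozen unintended protein-altering mutations. The number may not apply to phage, but it is good reason to look. Align both read sets to one reference and compare near-fixed variants outside the deletion. Have the students blame the deletion only when essentially all of those are shared, or when independent, sequenced mutants also give small bursts.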